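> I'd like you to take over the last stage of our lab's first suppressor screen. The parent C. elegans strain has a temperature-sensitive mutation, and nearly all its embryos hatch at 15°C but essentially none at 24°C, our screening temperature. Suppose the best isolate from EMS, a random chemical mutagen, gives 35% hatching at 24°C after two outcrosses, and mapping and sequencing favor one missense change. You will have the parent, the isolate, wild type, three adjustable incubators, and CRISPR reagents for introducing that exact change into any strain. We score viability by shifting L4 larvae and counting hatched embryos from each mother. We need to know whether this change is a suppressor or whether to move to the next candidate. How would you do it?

The direct test is to put the change into the unmutagenized parent and see whether embryos hatch, so let me think about how that could mislead us. An incidental CRISPR mutation might rescue, but that is unlikely, and independently edited lines would expose it. Maternal contribution could hide rescue, but shifting L4s from established homozygous lines deals with that.

A negative result worries me more. After only two outcrosses, the isolate still carries many EMS changes, especially near the mapped site. It was also the best isolate, so we may have selected a real suppressor together with helpful modifiers. Even with any such help, it reaches just 35%. Temperature-sensitive hatching often falls steeply over a degree or two, and we don't know how far beyond that fall 24°C lies. The change alone could shift the curve meaningfully and still give zero at 24°C, exactly like the parent. We would then discard a true suppressor.

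Would reverting the change in the isolate be better? It would show whether the change is necessary there, but not whether it works alone. Your three incubators let us ask that directly, at temperatures where partial rescue is visible.

So I would make two independent homozygous edited lines in the parent, maintained at 15°C. While they are being made, I would run the parent across intermediate temperatures to find where it hatches at roughly 10 to 20%. Then I would set the incubators to that temperature, about one degree higher, and 24°C, and score edited lines, parent, isolate and wild type side by side in each. About ten mothers per strain on three occasions should do, treating mothers as the replicates.

If both edited lines reproducibly beat the parent at any of these temperatures, I would confidently call the change a suppressor, with any shortfall from the isolate pointing to background help. If they match the parent even where it partly hatches, while the isolate clearly does better, move to the next candidate.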